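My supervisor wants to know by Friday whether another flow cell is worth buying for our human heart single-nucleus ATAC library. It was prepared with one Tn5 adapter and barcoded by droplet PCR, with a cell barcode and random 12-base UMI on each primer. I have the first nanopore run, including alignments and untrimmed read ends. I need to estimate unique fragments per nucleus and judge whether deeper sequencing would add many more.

The purchase depends on a saturation curve, and that curve depends on which reads I accept and what I call a molecule. I should expect most doubly tagged reads to repeat one UMI. In this chemistry, a strand's complementary adapters probably close into a temporary hairpin, and the untagged end copies the tagged one. If I rejected those reads as too improbable under 4^(−12), I would throw away about half the usable run and misjudge what a flow cell buys.

First, I will pull out both tags, reverse-complement one, and resolve the cell barcodes against each other. Pairs that remain in conflict go into a possible-chimera file.

Second, I will plot UMI edit distances alongside a control shuffled within nuclei. I expect a spike at zero with a shoulder, plus a smaller mound near 7–8 resembling the control. I will draw the boundary between them where few control pairs qualify. Something like 80% should match, although support for that figure is limited to one platform. A very low value would send me back to my extraction code.

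Third, I will make sure that matched reads have many different UMIs and map once. Inserts followed by their own reverse complement are artifacts of another kind.

Fourth, I will pool matched, unmatched and singly tagged reads, using paired UMIs to fix errors only where they match.

Fifth, I will define a fragment by its cell barcode and insertion coordinates. Matching ends do not guarantee one UMI per original fragment, because later priming may add others. Counting every UMI could inflate complexity and argue for needless sequencing, so I will tally UMIs among duplicates to check.

Finally, I will subsample the retained reads from 10% to 100%, deduplicate each subset, and plot median unique fragments for a fixed set of nuclei. If the curve is still climbing steeply, I will recommend the flow cell. If it has flattened, I will advise against it.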